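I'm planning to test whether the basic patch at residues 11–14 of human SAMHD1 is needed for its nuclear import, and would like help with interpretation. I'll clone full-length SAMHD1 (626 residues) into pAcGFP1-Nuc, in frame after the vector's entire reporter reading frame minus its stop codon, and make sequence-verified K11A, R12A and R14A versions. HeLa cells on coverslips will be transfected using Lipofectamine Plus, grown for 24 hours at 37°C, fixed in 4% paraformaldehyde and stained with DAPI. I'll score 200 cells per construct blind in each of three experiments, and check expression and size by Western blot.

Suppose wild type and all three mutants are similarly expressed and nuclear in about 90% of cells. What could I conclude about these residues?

The obvious reading is that none of these residues is individually needed for import. Could the tag be masking a defect, though? Plain GFP would not carry a roughly 100 kDa fusion into the nucleus, but the pAcGFP1-Nuc reading frame ends with three tandem SV40 nuclear localisation signals. Your cloning keeps them, so every construct should be nuclear even if SAMHD1's own signal is destroyed.

Reclone into a vector without an added signal, such as pAcGFP1-C1, and look for mutants shifting to the cytoplasm while wild type stays nuclear. With the present constructs, the obvious reading fails, and you could conclude nothing about whether import needs these residues.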